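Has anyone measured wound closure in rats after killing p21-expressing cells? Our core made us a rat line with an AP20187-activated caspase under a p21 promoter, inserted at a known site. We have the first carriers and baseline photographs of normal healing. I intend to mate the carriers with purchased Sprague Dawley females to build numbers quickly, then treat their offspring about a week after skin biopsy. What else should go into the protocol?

Breed to homozygosity first. Purchased females will give you no homozygous pups, and in p21-ATTAC mice one copy can be insufficient at a single dose, probably because it makes too little caspase. That evidence is narrow, results vary by lab, and rats may differ, so test each assumption in a pilot.

Since you know the insertion site, design a PCR that gives different products for occupied and empty alleles. A simple transgene band cannot establish zygosity. Intercrossing heterozygotes gives 25% homozygotes, mating those to heterozygotes gives 50%, and homozygous pairs give 100%. Divide your total for drug and vehicle groups by the relevant fraction, so that 20 rats require about 80 intercross pups.

Next, move treatment to shortly before biopsy. Mouse skin holds p21 mRNA in reserve, and the protein appears at the margin in about 1.5–3 hours. Removing the cells days later can leave closure unchanged even though they are numerous. Stain a short time course to see whether rat skin responds as quickly. The mouse dose is 2 mg/kg, but establish a rat dose with your veterinarian. Include wild-type rats on drug and a separate cohort treated on day 3.

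Image every day and calculate 100 × current area ÷ initial area. Specify days 1–3 as the main endpoint, and measure the advancing epidermal tongue in early sections.

Collect some wounds at about 24 hours to confirm killing. Use an antibody, since transcript can be present without protein. Tally dermal and epidermal cells separately so that spared keratinocytes cannot conceal depletion, and assign effects only to the cells you lost.

Finally, seek agreement from a p21 inhibitor. The mouse schedule to adapt is UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

Heterozygous rats may prove usable if their cells are demonstrably depleted. Otherwise, follow a null result with the same treatment in homozygotes before rescheduling anything.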